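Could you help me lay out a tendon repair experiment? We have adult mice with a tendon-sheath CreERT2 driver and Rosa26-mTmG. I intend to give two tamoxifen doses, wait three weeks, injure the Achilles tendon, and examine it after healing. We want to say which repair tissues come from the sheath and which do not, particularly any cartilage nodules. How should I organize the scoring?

The customary approach is to score sections from one reporter and call unlabeled tissues unrelated, but a thinly labeled lineage can have fates that go unseen. Reporter choice is known to matter with Wnt2-CreERT2 in embryonic lung and heart. In lung, an E8.5 pulse typically gives over tenfold more labeled cells with R26R-EYFP than with mTmG. That ranking may not transfer to your driver, so check it if a negative result matters.

1. If the nodules look unlabeled, examine thick slices stained for a cartilage marker by confocal microscopy.
2. If they stay blank, breed your driver to EYFP/mTmG mice, giving siblings with one reporter each. Induce two or three litters and keep one uninduced, injuring all alike.
3. Measure total labeling by flow cytometry with separate GFP and YFP filters, and nodule labeling with matched imaging.

Cartilage labeled by only one reporter, with clean uninduced controls, means that the other misses it. Two negatives support exclusion without proving it. Until you have those counts, score blank nodules as "not detected".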